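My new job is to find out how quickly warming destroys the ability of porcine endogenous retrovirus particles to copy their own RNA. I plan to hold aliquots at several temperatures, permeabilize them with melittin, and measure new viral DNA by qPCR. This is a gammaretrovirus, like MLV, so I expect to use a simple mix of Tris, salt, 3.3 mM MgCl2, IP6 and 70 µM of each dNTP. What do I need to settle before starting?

The usual approach is to supply dNTPs, stabilize the cores and assume that the unheated sample is fully active, but that assumption fails for Moloney MLV in a mix like mine. It also needs millimolar ribonucleotides, even though they aren't DNA substrates. Without them, yield drops and products of around 1.5 kb all but disappear. Either ATP or CTP at 6.7 mM gives full activity, whereas GTP and UTP don't.

Whether the pig virus shares this requirement is an open question. If it does, I'd be trying to measure heat damage with very little starting signal, so I'll check on unheated particles.

First, I'll split one preparation into equal aliquots and fix IP6 at 40 µM. I won't try to gain signal by raising it. In MLV, extra IP6 is a poor replacement for ribonucleotides, and when they are present, going above 160 µM strongly inhibits synthesis despite preserving more cores.

Second, I'll set up three reactions. One gets my original mix, one gets that mix plus 6.7 mM ATP adjusted to the reaction pH, and one gets reduced MgCl2 with no ribonucleotides. I need the third because ATP binds magnesium. That seems unlikely to explain the whole effect in MLV, given that equimolar GTP and UTP fail, but it could matter for my virus.

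Third, I'll include a control without dNTPs to count the DNA already present, incubate everything together, and compare qPCR yields.

Then I'll choose. If the original mix is well above background and as productive as the ATP reaction, I'll leave ribonucleotides out. If reducing magnesium helps as much as ATP does, I'll optimize magnesium. If only ATP helps, I'll put it at 6.7 mM in every reaction of the temperature series.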